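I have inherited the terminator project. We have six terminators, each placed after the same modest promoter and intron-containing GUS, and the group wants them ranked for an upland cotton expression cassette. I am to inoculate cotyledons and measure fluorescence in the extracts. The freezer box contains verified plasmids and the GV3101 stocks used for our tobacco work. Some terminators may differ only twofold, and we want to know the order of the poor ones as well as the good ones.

My main need is enough signal, because I cannot resolve twofold differences among readings that all touch background. Those ready-made stocks could cost me about nine-tenths of what is attainable. In cotton cotyledons I can expect LBA4404 to beat GV3101 around tenfold and EHA105 around fourfold, so I will move all six plasmids and a promoterless control into it.

Those ratios have little replication behind them. I will check one construct in LBA4404 beside the old stock, then pilot the strongest and weakest cassettes at three, four and five days.

For the ranking, I need at least three seedlings per construct. Net activity will be 4-MU per minute per milligram of protein minus the LBA4404 promoterless value.

Could infection distort things? LBA4404 raises wound-responsive transcription, and so does Silwet L-77, which I will leave out unless signal stays inadequate. The shared promoter makes this less worrying, but I will still measure GhWRKY40 against GhUBQ7 in inoculated and untreated seedlings. If stress seems to matter, I will retest the finalists in EHA105 with 0.01% Tween 20.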